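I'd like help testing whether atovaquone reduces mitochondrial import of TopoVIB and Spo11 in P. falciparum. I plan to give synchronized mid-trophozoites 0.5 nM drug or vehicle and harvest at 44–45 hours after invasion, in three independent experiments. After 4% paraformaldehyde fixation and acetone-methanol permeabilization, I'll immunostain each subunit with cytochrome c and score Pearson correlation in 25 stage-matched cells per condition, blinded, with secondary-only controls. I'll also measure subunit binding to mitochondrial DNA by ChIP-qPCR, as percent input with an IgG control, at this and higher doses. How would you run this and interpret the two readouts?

If this ended in a false claim of reduced import, I would look first at protein abundance. Secondary-only and IgG controls can't see a loss of antigen, and percent input corrects for DNA recovery but not for how much subunit was available.

For imaging, however, Pearson correlation is insensitive to uniform dimming until signal approaches background. You would need substantial loss of a subunit or cytochrome c, which seems unlikely in stage-matched cells at 0.5 nM, around or below the usual growth IC50. Cytochrome c import also doesn't require the membrane potential that atovaquone lowers, making it a sensible marker.

The higher ChIP doses are more vulnerable. They can stall development, and bulk ChIP lacks your cell-by-cell stage matching, so reduced binding there could simply reflect younger or dying parasites.

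I would run it as planned, keeping imaging settings fixed, recording intensities, and saving a smear and an immunoblot sample at each dose. Lower correlation with preserved total signal, together with lower mitochondrial DNA occupancy at 0.5 nM, would support reduced mitochondrial localization consistent with impaired import. Lower ChIP alone would show only reduced occupancy. Count the higher doses as supporting evidence where stage and subunit levels hold steady.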